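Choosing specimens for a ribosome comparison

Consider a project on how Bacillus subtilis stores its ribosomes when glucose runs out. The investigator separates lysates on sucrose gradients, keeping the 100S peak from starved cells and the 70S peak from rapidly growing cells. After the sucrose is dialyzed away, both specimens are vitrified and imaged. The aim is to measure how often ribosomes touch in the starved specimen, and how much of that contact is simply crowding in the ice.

Estimate crowding with ribosomes from an hpf deletion strain, frozen at a matched concentration, and search both wild-type specimens for real dimers. A strain lacking only the C-terminal dimerization domain of hibernation promoting factor (HPF) also serves.

The growing-cell 70S peak seems a natural blank, but a gradient reports only how particles behaved during the spin. Bacillus has long HPF, a protein dimer with two ribosome-binding domains. A ribosome holding one domain sediments as a monomer, and the other domain probably recruits a vacant ribosome later. Authentic dimers may thus be plentiful by freezing, and subtracting them as background would erase real signal.

For each specimen, tally pairs (D) and singles (M) manually in a subset of images. Accept pairs as dimers only where they share a reproducible 30S–30S interface. The fraction of ribosomes in dimers is 2D/(2D+M), which applies to the grid and need not hold in the cell.

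This expectation is borrowed from Lactococcus lactis. Test it by running the dialyzed 70S material on a second gradient and looking for a 100S peak.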